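A fungal geneticist naturally assumes that if several independent deletion strains live, the gene is dispensable. Yet in Candida, all of them can have lost the differences between their two copies of a chromosome, possibly because only cells altered in that way survive the deletion.

Cell biologists likewise trust mutant hamster cells lacking certain surface sugars as negative controls. But sugar-making cells, of unknown origin, can overrun a stock within weeks, so that a sugar-binding protein sticks to control and parent alike. In both cases, what grows up differs from what was intended, and the defect looks smaller than it is.

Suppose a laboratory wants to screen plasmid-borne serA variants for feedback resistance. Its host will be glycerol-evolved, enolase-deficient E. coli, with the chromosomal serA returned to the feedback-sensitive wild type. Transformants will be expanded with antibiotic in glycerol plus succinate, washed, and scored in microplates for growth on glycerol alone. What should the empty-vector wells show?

They ought to stay clear, but this control also has to be propagated while carrying its defect. Like the Candida cells, it can acquire a compensating change, since various single mutations free SerA from feedback. Like the sugar makers, such cells can then spread, here probably because glycerol rewards them during expansion. Expect some empty-vector cultures to grow after hours or days, and some useless plasmids to score as hits.

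A mixed hamster stock can be cleaned by subcloning, but these suppressors can arise afresh, so the test substrate must also come out of the preculture. Expand the cells in M9 with xylose and 40 mM succinate, trying 5 to 10 mM xylose. For unexplained reasons, this holds off escape in the plasmid-free host for more than five days. Confirm that with about eight independent empty-vector cultures, and sequence chromosomal serA in every hit.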